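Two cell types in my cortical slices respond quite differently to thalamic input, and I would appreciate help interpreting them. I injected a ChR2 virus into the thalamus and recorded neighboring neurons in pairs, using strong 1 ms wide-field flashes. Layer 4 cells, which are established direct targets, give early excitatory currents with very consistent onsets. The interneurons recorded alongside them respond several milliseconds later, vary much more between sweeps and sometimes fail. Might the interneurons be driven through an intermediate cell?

Yes, polysynaptic input is the sensible working interpretation. A late response can mislead when a reporter mouse is judged against a virally injected one, because the expression route can shift onset while jitter stays low. Your paired cells share one injection, one slice and one flash, so a difference in route cannot explain their timing. The extra variability and failures also fit an intermediate neuron that must reach threshold.

Proceed with the standard tests.

1. Measure the interval from flash onset to current onset in individual sweeps. Calculate its mean and standard deviation for each cell, and count failures separately.
2. Compare each interneuron with its layer 4 partner, without applying any latency correction.
3. Vary the light power to see whether a sparse direct input is being stimulated marginally.
4. Apply TTX followed by 4-AP. Direct responses usually return under these conditions, whereas relayed responses do not.

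If the layer 4 current recovers and the interneuron current stays absent, report the input as probably polysynaptic.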